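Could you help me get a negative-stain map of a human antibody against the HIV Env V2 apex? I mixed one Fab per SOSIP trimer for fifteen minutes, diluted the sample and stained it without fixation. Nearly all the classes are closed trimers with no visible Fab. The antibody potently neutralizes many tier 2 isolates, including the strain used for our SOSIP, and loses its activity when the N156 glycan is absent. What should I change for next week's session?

Keep your closed trimer with its glycans intact, and work on occupancy.

Bare trimers can mean that a V2 antibody needs the occluded-open state. That possibility arises when it favors tier 1 viruses and neutralizes better without N156, in which case deleting the glycan can reveal complexes. Yours requires N156 and handles tier 2 isolates well, as canonical apex antibodies do. Deleting the glycan would take away something it needs.

First, confirm by biolayer interferometry that this Fab batch binds this trimer batch, using PGT145 as a control for apex integrity. Next, raise the Fab to a generous molar excess. Try 36 µg with 10 µg of trimer in 100 µL overnight at 22°C. Dilute only just before applying the sample to the grid. If the Fab dissociates quickly, fix briefly with glutaraldehyde and quench with Tris before staining.

Process without imposing threefold symmetry, and inspect side views carefully. Many antibodies of this kind bind just one Fab per trimer, near the central axis, where top views can conceal it.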